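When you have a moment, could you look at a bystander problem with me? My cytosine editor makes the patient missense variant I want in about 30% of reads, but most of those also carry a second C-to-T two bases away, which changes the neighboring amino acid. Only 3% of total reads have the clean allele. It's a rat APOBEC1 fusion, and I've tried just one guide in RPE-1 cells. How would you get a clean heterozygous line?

I'd switch to a narrower-window editor, such as YE1-BE4max, and test it with every guide that puts your C around positions 5 to 7 (PAM at 21 to 23) and the bystander nearer or beyond the window's edge. An NG-PAM Cas9 or SpRY gives you more placements.

Check the preceding bases too. If your target follows a T and the bystander doesn't, eA3A may discriminate better. If the bystander follows a T, APOBEC1 favors it, and I'd move early to prime editing, which avoids deaminase bystanders. Include MLH1dn, since RPE-1 cells have active mismatch repair.

Compare combinations by amplicon sequencing after three to four days, ranking them by clean alleles as a fraction of all reads. At 15% or more, about 50 clones should give you several heterozygotes. Your current pool is a fallback, but expect to screen 200 or more, because cells with one clean edit often have the other allele edited too.

Enrich by fluorescence, since standard hTERT RPE-1 cells are often already puromycin resistant. Genotype with reads spanning both Cs, looking for roughly equal clean and wild-type alleles, and keep two or three independent clones plus an unedited sibling.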